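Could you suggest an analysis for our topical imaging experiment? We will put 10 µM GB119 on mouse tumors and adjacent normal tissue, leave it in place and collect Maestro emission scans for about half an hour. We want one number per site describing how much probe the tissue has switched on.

Give the probe two library entries. Once activated on tumor, its spectrum shifts as well as brightens, although the evidence is a lone example without numbers. A single entry could count leftover probe as activation.

Take the intact spectrum from a tube and just-dosed skin, and the activated spectrum from tumor around 30 minutes, removing autofluorescence from each. Unmix with tissue and stage spectra, and report the activated amount. Always include a tumor site with 100-fold excess GB111-NH2 to test enzyme dependence.

Keep both entries unless omitting the intact one barely affects your numbers, in which case use one spectrum with baseline subtraction.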